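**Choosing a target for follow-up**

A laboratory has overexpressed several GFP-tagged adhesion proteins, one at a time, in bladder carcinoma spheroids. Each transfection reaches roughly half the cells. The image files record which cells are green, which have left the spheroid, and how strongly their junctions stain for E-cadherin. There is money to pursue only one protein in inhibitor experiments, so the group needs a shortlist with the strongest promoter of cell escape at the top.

The ranking depends above all on the baseline. Dark cells in the same spheroid are a tempting choice, but they share contacts, matrix and medium with green cells. A protein that drives its neighbors out would make green cells look comparatively stationary. The best candidate could then land at the bottom, mislabeled as a suppressor.

Build the shortlist as follows.

1. Grow GFP-only spheroids in separate wells alongside the candidates, matching size and transfection efficiency. If these were omitted, repeat the experiment before ranking.
2. Record each cell as green or dark, and as interior, edge or detached.
3. Calculate D = detached cells/cells counted for the whole population, the green cells and the dark cells.
4. For each group, calculate D(candidate) − D(GFP-only). Differences work even when nothing leaves the controls. Dividing a candidate's green-to-dark ratio by the control's ratio leaves the original error in place.
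5. Make the same subtractions for junctional E-cadherin at matched positions and identical imaging settings, without normalizing to dark neighbors. Add vimentin and N-cadherin, since a partial mesenchymal transition can leave E-cadherin intact.
6. Obtain these differences for each independent transfection, using pilot variability to set the number of repeats.
7. Rank candidates by the whole-population difference in D, showing its uncertainty. Then note which cells carry each effect, so that the inhibitor assay includes them.

Blots and invasion area are poor substitutes for these counts, because both can change little while cells escape. Circularity, 4π × area/perimeter², is a useful addition that falls as strands emerge.

Evidence for effects on neighbors is largely qualitative, and dark cells may have lost the plasmid or express it faintly. If the leading candidate seems to act through them, mix separately labeled, never-transfected cells with candidate or control transfectants and score the labeled cells. Until then, call the result consistent with a neighbor effect.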